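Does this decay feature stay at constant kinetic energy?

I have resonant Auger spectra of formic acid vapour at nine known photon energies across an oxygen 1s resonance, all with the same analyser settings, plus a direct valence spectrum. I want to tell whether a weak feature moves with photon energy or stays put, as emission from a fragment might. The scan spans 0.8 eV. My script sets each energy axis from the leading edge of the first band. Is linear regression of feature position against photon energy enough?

Regression is fine, but those axes could give you a false slope. On resonance, nuclear motion redistributes the first band's vibrational intensity, so its edge changes with photon energy. A varying error of a few tenths of an eV matters greatly over a 0.8 eV scan. Fitting the direct vibrational spacings won't rescue it, since the progressions can change too.

Anchor the axes to the band with the steadiest envelope, however sharp the first band looks in direct ionisation. To find it, calibrate your direct spectrum, match resolutions, and lay every isolated participator (one-hole) band over its direct version at all nine energies, with height and offset free. Take a clear peak in the least altered band and give it the binding energy of that same peak in the direct spectrum, BE_ref. Measure its position, KE_ref, and shift each whole spectrum by Δ = (hν − BE_ref) − KE_ref.

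If Δ traces the absorption profile, suspect a moving reference. If no band is stable, you need a calibrant gas or off-resonance spectra at identical settings.

Then regress. A slope near one means constant binding energy, and a slope near zero means constant kinetic energy.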